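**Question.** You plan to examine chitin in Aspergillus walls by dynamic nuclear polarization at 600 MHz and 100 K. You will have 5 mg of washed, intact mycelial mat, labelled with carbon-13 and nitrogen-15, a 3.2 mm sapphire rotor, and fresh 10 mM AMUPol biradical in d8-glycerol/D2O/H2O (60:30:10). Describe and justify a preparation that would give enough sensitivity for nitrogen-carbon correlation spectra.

**Model answer.** Ice crystallization is the familiar concern at 100 K, but a solvent containing 60% glycerol freezes as a glass.

The harder problem is that the specimen is intact and the reagent starts outside it. A covering that limits entry makes an abundant target appear scarce, because only the accessible part responds. Nematode larvae, for example, can appear negative with a good antibody when their cuticle is insufficiently digested. Strains need different digestion times, for unknown reasons, so permeability has to be checked.

Here the radical must approach chitin embedded in a dense, partly hydrophobic wall, which probably keeps it at a distance. The spectra would then be weak, and the labelling or instrument might be blamed. In practice, simple mixing can leave the enhancement near 1 regardless of duration, while grinding gives about 30. Losing that factor lengthens a noise-limited experiment roughly 900-fold.

I would therefore add 50 µL of the solution and grind the mat in it thoroughly for 10–15 minutes, then pack about 3 mg, still well hydrated. After cooling, I would compare carbon cross-polarization spectra with microwaves on and off, using the anomeric peaks at 99–105 ppm. A ratio near 30 and a buildup time of 3–5 seconds are provisional targets, as they come from one species. If the solvent were well enhanced and the wall poorly, I would regrind before starting the correlation spectra.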